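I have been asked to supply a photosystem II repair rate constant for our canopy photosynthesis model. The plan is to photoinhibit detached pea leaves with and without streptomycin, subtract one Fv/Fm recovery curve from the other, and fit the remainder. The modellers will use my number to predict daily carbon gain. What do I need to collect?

My subtraction assumes that only repair differs. But streptomycin slows zeaxanthin epoxidation in detached pea leaves after moderate stress, even with matching Fv/Fm, and largely stops it after severe stress. My constant could absorb that second effect.

I therefore need HPLC alongside fluorescence for both treatments, before exposure, at its end and throughout recovery. From zeaxanthin (Z), antheraxanthin (A) and violaxanthin (V), I'll calculate de-epoxidation as 100 × (Z + 0.5A)/(V + A + Z). I expect it to stay higher with the drug. If so, I'll deliver a streptomycin-sensitive recovery rate, marked as confounded by zeaxanthin retention.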